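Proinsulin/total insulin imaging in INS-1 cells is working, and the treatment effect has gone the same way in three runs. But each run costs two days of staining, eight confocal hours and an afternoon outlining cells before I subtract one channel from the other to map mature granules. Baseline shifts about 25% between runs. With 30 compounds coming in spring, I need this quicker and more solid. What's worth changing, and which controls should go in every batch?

I'd move to glass-bottom 96-well plates, automate acquisition and segment cells with Cellpose. Replace subtraction with per-cell proinsulin/total ratios, since antibodies differ in affinity and brightness. Count insulin-positive, proinsulin-negative puncta as candidate mature granules. Proinsulin with a hidden epitope would look identical, so check once in cells showing only proinsulin on a reducing blot (try proinsulin-transfected HEK293). If such puncta persist, you'll need a mature-insulin-specific antibody.

Screen at 20x or 40x in randomised triplicate wells, saving confocal for hits. Fix passage range, density, glucose timing, antibody lots and exposure, then normalise to each plate's vehicle wells, which should absorb most of the drift.

Every batch needs vehicle, your established treatment, a processing block (brefeldin A, 5 µg/ml for about two hours), single stains and no-primary wells. Track cell counts and both raw intensities, because insulin secretion also raises the ratio.

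If location only matters for hits, paired rat proinsulin and insulin ELISAs on lysates make a simpler screen.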